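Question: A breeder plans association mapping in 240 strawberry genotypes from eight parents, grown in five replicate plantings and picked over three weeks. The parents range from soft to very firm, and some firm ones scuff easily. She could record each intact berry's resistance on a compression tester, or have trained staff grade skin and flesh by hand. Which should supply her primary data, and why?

Model answer: The tester returns a single value for an object whose parts can vary independently. Such totals understate changes restricted to one part and can lose opposing changes entirely. In fly cells, an enzyme that repeatedly gathers in one patch looks constant over the whole cell surface being imaged, because the surroundings lose what the patch gains.

Firm parents that scuff suggest that skin and flesh do not always vary together. Compression may merge them, along with size and turgor, shrinking allele effects until real loci are missed. That explanation is untested, but limited evidence shows that separate hand scores can carry much more genetic signal.

She should therefore make the hand scores primary. Staff should train together on two nine-point scales, using a thumb rub for skin and a gentle squeeze for flesh, then score three ripe berries per plot on picking day. Each trait needs its own model, with genotype fixed and date and assessor random. Any compression readings should precede handling, and should replace the scores only if they match their heritability and predictive ability in this population.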